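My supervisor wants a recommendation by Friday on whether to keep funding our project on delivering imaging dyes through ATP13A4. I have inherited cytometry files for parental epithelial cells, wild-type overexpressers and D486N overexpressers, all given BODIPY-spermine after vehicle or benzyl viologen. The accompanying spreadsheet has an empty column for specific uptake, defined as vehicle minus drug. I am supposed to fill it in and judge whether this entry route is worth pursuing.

That column could sink a sound project. Benzyl viologen can cut one line's native uptake and yet do nothing to uptake powered by extra ATP13A4 in another. A value near zero might only mean that we picked the wrong drug.

I will first remove background and subtract the dead mutant's vehicle signal from the wild type's. If that gap is large, the route is active, whatever benzyl viologen did, and my recommendation will follow from that.

For drug confirmation, I will rerun all three lines with vehicle or 10 µM MGBG, the competing substrate methylglyoxal bis(guanylhydrazone). It goes on 30 minutes ahead of a two-hour incubation with 1 µM probe. Dividing the treated gap by the vehicle gap and subtracting the result from one gives the share blocked. I should see only the wild type drop appreciably, perhaps partway, and I must confirm that those cells remain alive.

MGBG has other targets, and I know of overexpression evidence from just one background, so I will keep both drugs in the rerun.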